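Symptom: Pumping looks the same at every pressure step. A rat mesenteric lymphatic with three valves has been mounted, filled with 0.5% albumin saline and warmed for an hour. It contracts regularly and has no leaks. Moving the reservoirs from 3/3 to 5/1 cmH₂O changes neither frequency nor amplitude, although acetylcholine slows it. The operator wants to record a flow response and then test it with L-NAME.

Undamaged segments with three or four valves seldom react to gradients of 4 cmH₂O or less, probably because shear is too low. Another dissection of the same length is unlikely to help. Mount a two-valve piece, or add 1 mM L-arginine to the tubing, pipettes and lumen and label the response as enhanced. Either usually works, though evidence is limited, so confirm it on your setup. Apply L-NAME (100 µM, 20–30 minutes) only to separate, unsupplemented vessels, ideally with two valves, since added arginine competes with it and often leaves inhibition intact.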